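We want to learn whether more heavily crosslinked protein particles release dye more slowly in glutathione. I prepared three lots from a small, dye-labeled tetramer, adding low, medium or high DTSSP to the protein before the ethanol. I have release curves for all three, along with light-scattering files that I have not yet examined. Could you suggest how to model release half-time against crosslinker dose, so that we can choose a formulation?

Your DTSSP was already present when the ethanol went in, so the lots may differ in diameter as well as crosslinking. Higher doses at that stage can build larger particles, and size itself can alter release. A fit against dose would confuse the two effects.

Open the sizing files first. If diameter climbs with dose, remake the series from common cores. Desolvate 3 mg/mL protein with four volumes of ethanol and no DTSSP, pellet at 15,000 × g for 15 minutes, and sonicate into the original volume of PBS. Check that the cores survive, then split the suspension. Fix portions with, for example, 1, 2.5 and 5 mM DTSSP for one hour at 4 °C. Give each 15 minutes in 30 mM Tris, pH 7.4, then wash by pelleting at 20,000 × g for 30 minutes in the cold.

How late dosing affects size is not established, so confirm that the diameters match. Then repeat the release assay and fit half-time against dose, using independent core preparations as replicates.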